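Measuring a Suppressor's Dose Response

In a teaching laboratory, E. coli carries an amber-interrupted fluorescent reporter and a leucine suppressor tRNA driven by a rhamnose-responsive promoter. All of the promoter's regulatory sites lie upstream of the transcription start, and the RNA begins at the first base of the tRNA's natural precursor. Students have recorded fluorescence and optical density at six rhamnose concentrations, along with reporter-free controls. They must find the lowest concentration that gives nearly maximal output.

Ordinary dose-response analysis is appropriate. Extra engineering becomes relevant when a promoter adds operator RNA to the front of a suppressor, which can block its function and call for a hammerhead ribozyme to release the tRNA. This promoter contributes no such RNA, so RNase P encounters its usual leader and the cassette can stay as built.

Normalize fluorescence to optical density, subtract the reporter-free background, and plot the result against rhamnose concentration. Choose the lowest dose near the plateau, extending the range if the curve is still rising.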